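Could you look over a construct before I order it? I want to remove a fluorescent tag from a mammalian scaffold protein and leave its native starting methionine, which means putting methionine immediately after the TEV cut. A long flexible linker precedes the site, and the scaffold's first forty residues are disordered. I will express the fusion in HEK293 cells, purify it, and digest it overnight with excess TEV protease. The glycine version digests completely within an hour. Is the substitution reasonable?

Go ahead with methionine and digest as planned. This substitution can nearly abolish cleavage when cutting is already slow, as it can be inside cells with a site pressed against a folded domain. Your site lies in an exposed, flexible stretch, and you are treating purified protein with excess enzyme, so the in vitro tolerance for methionine is the appropriate guide. You have no reason to add a spacer, which would spoil the native end. Run the usual gel before and after digestion to confirm that the fusion band disappears.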